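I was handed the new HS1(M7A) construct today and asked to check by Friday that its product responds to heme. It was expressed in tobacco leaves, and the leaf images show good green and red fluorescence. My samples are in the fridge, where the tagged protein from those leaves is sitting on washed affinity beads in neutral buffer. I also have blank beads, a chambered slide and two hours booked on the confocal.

Anyone would start by adding hemin and watching the green signal drop. Is there a reason for me not to?

The trouble I remember concerns leaf discs. Soaking them in hemin without surfactant can produce no response even in the cytosol, most likely because too little gets inside. For discs I would push heme up with 5-aminolevulinic acid and pull it down with gabaculine, expecting changes in the cytosol, plastids and mitochondria and very little in nuclei. Labs don't all agree about this, so whoever does the leaf work should test it directly.

But my protein is on washed beads, in contact with whatever I pipette in. Hemin has no cell to enter, and there is no synthesis pathway for those two compounds to act on. I'll use hemin.

1. I'll make a fresh stock in DMSO and shield it from light. Just before use, I'll dilute it into buffer to span low nanomolar to a few micromolar.
2. I'll put equal, small amounts of beads into replicate wells, with the same final DMSO concentration in every well, including the zero dose.
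3. I'll give blank beads the same additions so that I can measure background.
4. I'll fix the microscope settings below detector saturation and image until the readings stop changing. The vehicle wells will get the same exposures, to reveal any bleaching.
5. For each bead, I'll subtract background and divide summed EGFP by summed mKATE2. Then I'll average by well and normalize to vehicle.

Heme quenches EGFP, so I'm looking for a ratio that declines with dose while red fluorescence changes little. If I get that, I'll report that the isolated protein responds. If it stays flat, I'll check the hemin stock and then the protein itself, because poor uptake cannot explain a failure in these wells.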